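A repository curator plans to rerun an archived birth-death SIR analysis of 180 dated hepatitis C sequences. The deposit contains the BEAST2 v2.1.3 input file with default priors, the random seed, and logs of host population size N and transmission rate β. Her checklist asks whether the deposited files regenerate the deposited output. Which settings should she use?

**1. When is this setup a problem?**

It matters when true values are wanted. On idealized simulations, converged runs overshoot N about fivefold and typically undershoot β about tenfold. Labs' results vary, so analysts should test their setup on known values and default to approximate Bayesian computation with a tree-shape kernel for those two, keeping BEAST2 for removal and sampling.

**2. Is that her situation?**

No. Her target is the earlier output, and changing priors would test a different analysis.

**3. How should she proceed?**

She should rerun with the original version, priors and seed, then compare the logs.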